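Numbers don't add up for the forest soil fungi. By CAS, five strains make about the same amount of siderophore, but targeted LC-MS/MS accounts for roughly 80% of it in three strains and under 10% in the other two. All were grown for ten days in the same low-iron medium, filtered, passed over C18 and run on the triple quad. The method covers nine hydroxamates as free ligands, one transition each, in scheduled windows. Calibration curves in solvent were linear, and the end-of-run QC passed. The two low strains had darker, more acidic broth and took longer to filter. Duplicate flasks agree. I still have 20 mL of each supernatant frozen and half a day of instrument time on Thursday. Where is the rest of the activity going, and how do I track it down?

Most likely, those two strains make chelators outside your nine transitions. Dark, acidic broth points first to oxalate, citrate or phenolics, which can respond in CAS, then to unlisted hydroxamates. Slow filtration also suggests polymers that could reduce recovery or suppress ionization.

Before Thursday, fractionate 2 mL of each on C18. Run CAS on broth, flow-through, wash and eluate at matched pH, with medium blanks, since acidity alone can distort it. Active flow-through suggests polar chelators or breakthrough. Add ferric perchlorate for hydroxamates, Arnow's test for catechols and an oxalate kit.

On Thursday, compare spikes before and after extraction to separate loss from suppression, including one well-behaved strain. Then run unscheduled full scans with and without added iron, since ferric complexes, typically 53 Da heavier, escape your method. Send unexplained active fractions for high-resolution MS.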